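Someone displaying a receptor on yeast would naturally expect its entire extracellular region to be the safest choice. I've been reading that a short hydrophobic segment within it can nearly erase recognition by fold-sensitive antibodies, probably through aggregation. So a negative result can belong to a small attachment, with the remainder being underrated.

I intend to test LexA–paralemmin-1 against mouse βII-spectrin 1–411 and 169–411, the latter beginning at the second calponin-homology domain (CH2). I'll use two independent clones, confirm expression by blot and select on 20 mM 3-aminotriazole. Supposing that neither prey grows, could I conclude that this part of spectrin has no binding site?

My two negatives would share a long stretch of sequence, and one suppressive element there could explain both.

For the hydrophobic segment, read CH2's first helix, which probably masks the site. A good blot wouldn't expose that. And unlike the receptor's segment, it lies within a folded domain, so ordinary tidying leaves it in. I would be writing off a region that can bind.

I could conclude only that those constructs failed at that stringency. Losing the first CH domain gives just weak binding; losing this helix as well gives strong binding. I'll include 185–411 from the outset, keep 169–411 for comparison, and run 0–200 mM 3-aminotriazole, with steps at 1, 2, 5 and 10 mM to catch the weaker signal.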